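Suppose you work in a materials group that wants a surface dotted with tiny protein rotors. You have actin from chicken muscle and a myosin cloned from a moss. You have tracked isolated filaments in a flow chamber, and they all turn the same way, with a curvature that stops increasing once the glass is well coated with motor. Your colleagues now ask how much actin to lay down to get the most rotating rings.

Most of you will say to cover the glass, since rings grow out of collisions. But think about what filling the chamber does. It lines filaments up, and they set off in streams. To make a ring, they have to turn out of that traffic, and close neighbours seem to prevent them from doing so. You start losing rings while there is still room for more actin.

What you want is just enough for collective motion, around fifteen filaments per square micrometre. Try 2.4 micromolar filamentous actin, lightly spiked with labelled filaments. Attach it without ATP, wash, and count. Your density is that count divided by the area, divided again by the labelled fraction. Now supply ATP. Allow about ten minutes for a fast motor, and perhaps sixty to ninety for a slow one.

Fifteen is a starting point with little evidence across species, and your moss motor might turn too weakly to make rings at all. So test either side of it. Lasting streams tell you to go down and check your washing, whereas solitary circling tells you to go up.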